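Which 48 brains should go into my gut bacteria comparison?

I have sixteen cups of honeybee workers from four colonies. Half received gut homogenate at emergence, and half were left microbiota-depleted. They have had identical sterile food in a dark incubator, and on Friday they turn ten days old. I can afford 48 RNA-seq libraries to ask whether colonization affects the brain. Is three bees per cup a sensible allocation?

Ten-day-old cagemates can be in quite different behavioral states, because nurse-like and forager-like workers separate by day 8. Expect state to be associated with perhaps ten times as many brain genes as colonization. With three unclassified bees per cup, chance imbalance could bury or imitate your signal.

On Friday, randomly collect well over 48, along with nurses and pollen foragers from your four hives. Record body and gut weights, score hypopharyngeal glands blind, and freeze brains and unwashed, gutted abdomens separately at −80°C. Run ten-minute hexane extracts of the abdomens on GC–MS. Cluster the cuticular hydrocarbon proportions using Euclidean distances and Ward's criterion, letting the hive bees identify the clusters. Forager-like bees should be lighter on average, with shrunken glands.

Only then choose your 48, giving both treatments the same mix of states. Model treatment, state and batch, with cup nested in colony as random effects. If a binomial mixed model shows that colonization shifts state, choose randomly instead. Report fits with and without state, since adjustment can remove real effects and its benefit remains an inference.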